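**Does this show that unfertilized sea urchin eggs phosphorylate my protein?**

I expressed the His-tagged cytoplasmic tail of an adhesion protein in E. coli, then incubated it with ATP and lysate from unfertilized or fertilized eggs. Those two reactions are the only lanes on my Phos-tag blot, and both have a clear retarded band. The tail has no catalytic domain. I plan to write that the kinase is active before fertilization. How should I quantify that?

**Best answer**

First find out whether the band was there before you added lysate. E. coli can phosphorylate a recombinant protein that has no kinase domain, and Phos-tag cannot tell when phosphate was attached. Your blot could look like this with two inactive lysates. Evidence for how widespread this is remains slim, so check your own preparation.

Run the tail alone, with and without phosphatase, on Phos-tag and ordinary gels. A retarded band that appears only on Phos-tag and fades with phosphatase means it arrived phosphorylated.

In that case, incubate the batch with untagged alkaline phosphatase in 50 mM Tris-HCl, pH 8.5, with 1 mM MgCl₂ at 37 °C until the band stops declining. Skip this treatment if your kinase needs a priming phosphate. Remove the phosphatase by Ni-NTA repurification, dialyze into kinase buffer without phosphate or EDTA, and recheck.

Now repeat both reactions, stopping a portion of each immediately. Calculate retarded/(retarded + unshifted) and subtract the starting value from the final one. Only an increase supports activity before fertilization.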